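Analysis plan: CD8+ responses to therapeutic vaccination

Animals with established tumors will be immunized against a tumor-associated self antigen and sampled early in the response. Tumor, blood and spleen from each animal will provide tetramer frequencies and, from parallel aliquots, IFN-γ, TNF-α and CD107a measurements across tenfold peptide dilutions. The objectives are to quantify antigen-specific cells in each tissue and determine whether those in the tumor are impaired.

Background-corrected tetramer and top-dose IFN-γ frequencies will be reported separately. No functional fraction will be derived, because impaired tumor cells may escape tetramer staining while still answering strong stimulation, leaving the supposed total smaller than its subset. As this pattern's generality is uncertain, each animal's tetramer-to-IFN-γ ratio will be examined. Ratios below unity in tumor and near unity in blood will suggest undercounting.

Impairment will be assessed across tissues from dose responses normalized to their top-dose plateau, and from IFN-γ intensity, TNF-α coproduction and degranulation among IFN-γ producers.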